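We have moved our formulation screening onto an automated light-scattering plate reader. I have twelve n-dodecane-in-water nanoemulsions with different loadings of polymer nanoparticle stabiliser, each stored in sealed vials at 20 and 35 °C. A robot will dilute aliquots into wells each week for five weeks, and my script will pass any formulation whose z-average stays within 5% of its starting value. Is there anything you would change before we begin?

Base the pass on the whole size distribution, especially its width, as measured by analytical centrifugation. Your plate reader collects light from all droplet sizes together, just as a cuvette instrument does. With dodecane, your script could therefore pass an emulsion that has broadened or even become bimodal.

Export polydispersity from every well and use a clear rise as an early warning. Centrifuge replicates of all twelve formulations while fresh, then measure the remaining candidates weekly. Begin with 2 mm cells, droplets at 1% v/v and a stepped programme of 500 to 4000 rpm. Obtain diameters from d = √[18ηv/(Δρa)], using the aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a.

Have the script superimpose the volume-weighted cumulative curves. It should flag any new coarse population and any increase in mean or standard deviation beyond replicate variation. Inspect flagged samples under a microscope.

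Watch the warm vials and high loadings particularly, since both tend to coarsen faster. Only a few related systems underpin this advice, so some flat readings may prove to reflect real stability.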